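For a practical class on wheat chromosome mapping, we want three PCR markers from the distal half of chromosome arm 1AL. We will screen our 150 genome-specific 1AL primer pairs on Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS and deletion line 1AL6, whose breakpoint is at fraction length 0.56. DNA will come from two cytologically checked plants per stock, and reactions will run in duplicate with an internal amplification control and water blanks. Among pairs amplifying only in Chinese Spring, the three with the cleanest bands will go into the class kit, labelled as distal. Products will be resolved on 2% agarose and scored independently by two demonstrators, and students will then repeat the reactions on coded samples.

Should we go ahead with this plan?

A marker earns its distal label here by failing to amplify in three stocks, so the question is whether those absences mean what they seem to. Failure in the nullisomic-tetrasomic places it on 1A, and failure in ditelosomic 1AS, which retains only the short arm, places it on 1AL. Line 1AL6 keeps the proximal 56% of that arm, so a marker missing there should lie in the outer 44%. That interval sits wholly within the distal half, with some allowance for imprecision in the breakpoint.

Poor DNA or a failed reaction could mimic a deletion, but the internal control, duplicates and second plant make that unlikely. Amplification from 1B or 1D would leave a band in the aneuploids and disqualify the pair, costing a candidate without mislabelling one. Misidentified plants are largely covered by the cytology, and proximal pairs that still amplify in 1AL6 will show that it retains part of the arm.

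Deletion stocks can carry unnoticed secondary losses. A loss on another chromosome would not explain absence from the other two stocks, however. It would take a hidden gap within the retained part of 1AL, covering one of the chosen markers, to produce a false assignment. I cannot exclude that, but it seems too remote to justify another line for a teaching kit. A shortage of candidates is also improbable, since only three of 150 pairs need to qualify, and choosing the cleanest bands should not compromise their placement.

Go ahead as planned. The stocks support the label you intend to use, and 2% agarose is adequate for scoring presence or absence.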